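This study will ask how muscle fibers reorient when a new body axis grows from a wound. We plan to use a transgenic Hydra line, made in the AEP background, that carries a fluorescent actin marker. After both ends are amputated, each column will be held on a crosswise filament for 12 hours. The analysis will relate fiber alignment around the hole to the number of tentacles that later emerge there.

The reporter's AEP ancestry matters. Unlike Basel and 105, AEP forms no ectopic oral structures after this procedure, although all three induce Wnt genes. Whether its transgenic derivatives also fail is unknown.

Before imaging, we will run the procedure on about 30 reporter and 30 Basel animals, adding impaled intact negative controls, and count ectopic tentacles on day four. If the reporter responds, we will use it. If only Basel responds, we will switch to Basel and stain actin in fixed specimens. If neither responds, we will check technique and culture conditions.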